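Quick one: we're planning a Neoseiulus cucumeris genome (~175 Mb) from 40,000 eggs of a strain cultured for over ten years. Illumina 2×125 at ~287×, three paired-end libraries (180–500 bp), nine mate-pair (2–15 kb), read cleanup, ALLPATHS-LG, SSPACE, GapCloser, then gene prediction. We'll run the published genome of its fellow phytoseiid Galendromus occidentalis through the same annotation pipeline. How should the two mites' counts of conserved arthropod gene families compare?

We can split this into what the mites really have and what our assemblies will let us see. Both are predatory phytoseiids, so they should have inherited nearly the same set of ancient arthropod gene families, including the same losses from earlier in their lineage. Their real differences should lie mostly in copy number and in rapidly evolving genes.

Could short reads hide enough genes to create a gap? To lower a count of several thousand families by even 10%, we would have to lose every recognisable member of hundreds of them. Here we have a compact genome, about 287-fold coverage, mate pairs reaching 15 kb, and a long-cultured strain that probably has reduced diversity despite the pooling of eggs. Such assemblies break mainly at long repeats and near-identical tandem copies, whereas conserved genes lie mostly in unique sequence. A split gene usually still identifies its family, and a collapsed array still leaves a representative. A rough expectation is that we miss a few percent at most, which would matter for claiming a particular gene loss but hardly at all for the overall comparison.

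We might also worry that the two genomes are being measured differently. Running both through one annotation pipeline removes much of that problem. It cannot recover sequence absent from the published assembly, but that should again be a small effect for conserved families, and BUSCO scores on both assemblies will show its size.

We should therefore expect very similar counts, probably within roughly 5% of each other, with the great majority of conserved families shared. Total gene numbers and the sizes of detoxification or chemoreceptor families may differ more. Before calling any individual family lost, we would search for it directly in that mite's assembly and raw reads.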